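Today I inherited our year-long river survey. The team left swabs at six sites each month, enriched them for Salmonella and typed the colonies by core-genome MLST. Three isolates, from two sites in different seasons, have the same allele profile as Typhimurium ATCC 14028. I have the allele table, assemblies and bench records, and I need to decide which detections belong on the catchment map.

My first impulse is to blame the positive control, since I would expect a river strain to have diverged. But descendants of this strain do occur in rivers with unchanged core genomes. Counting alleles instead of SNPs still measures the core, so it cannot tell me where these came from.

I'll start with the bench records and ask each laboratory involved what it actually ran on those dates. Manual work with 14028 beside our enrichments would raise my suspicion. If nobody held it, contamination is unlikely.

Next I'll examine what the allele scheme ignores, once foreign DNA and sequencing controls are screened out. An engineered transposon would point to laboratory ancestry, while an extra natural plasmid or prophage would lean towards life outside. Probably I'll see neither and be no wiser.

I'll also ask submitters of matching environmental genomes whether they use the strain, and arrange independent culture of new swabs.

For now, all three go on the map as provisional detections. I won't infer a shared discharge from their identical profiles.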